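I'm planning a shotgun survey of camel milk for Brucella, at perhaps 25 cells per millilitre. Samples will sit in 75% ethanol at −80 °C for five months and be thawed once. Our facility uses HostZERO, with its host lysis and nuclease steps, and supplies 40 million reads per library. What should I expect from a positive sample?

Most people would ask about the five-month wait, but DNA held that cold and thawed once should keep well. I would look instead at the order of events, in which something lethal comes before a step that relies on the target staying protected. Killing often leaves enough behind to detect. Protein chemists find that ubiquitin's supposedly fragile bond to cysteine can be identified after boiling and digestion, because only some need remain.

If you assumed that ethanol hands all the bacterial DNA to the nuclease, you would predict nothing, switch to total extraction, and risk losing your positives among camel reads.

Depletion can work on milk stored this way, so keep it. Expect low DNA yields and roughly tens of target reads per million, though the evidence is thin and the mechanism unknown. Remove the ethanol thoroughly after pelleting. Check beforehand that milk spiked before preservation gives a higher target share with depletion than without, well above unspiked milk. Also sequence kit blanks, as extra Pseudomonadaceae may be reagent DNA.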